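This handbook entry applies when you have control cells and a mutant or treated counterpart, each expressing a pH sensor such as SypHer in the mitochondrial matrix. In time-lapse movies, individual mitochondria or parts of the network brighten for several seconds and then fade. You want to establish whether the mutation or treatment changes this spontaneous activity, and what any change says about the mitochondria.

Most people begin by counting flashes in each group. However, a flash is only the pH response to a passing depolarization, and a mutant can lose nearly all its flashes while depolarizing at the normal rate. Calibrating the sensor will not fix this.

1. Add TMRM to the sensor-expressing cells, starting with 20 nM for fibroblasts or 4 nM for HeLa. Record at 488 and 561 nm together, at 37°C and at least 1 Hz, because events last only seconds and must be matched individually.

2. Identify events using only TMRM. This matters most, since selecting by pH hides every event without a response. Accept sharp, reversible dips beyond a threshold based on your baseline noise, and treat a synchronous region as one event.

3. Inspect SypHer at each dip to exclude focus drift. Score a flash if the signal rises above noise within about one frame of onset. Ignore recovery timing, because potential may lag.

4. Calculate each cell's dips per minute and its coupling, which is dips with flashes divided by all dips. Without dips, frequency is zero and coupling is undefined. Aim for 60–200 dips per condition across at least three experiments so that no single session dominates.

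5. Compare each measure between groups, because they can move in opposite directions. Frequency reports on initiation, and coupling reports on the pH response.

6. Verify polarization, TMRM brightness and sensor range in both groups, since weak signals conceal events. Assess health too, since apoptotic stress reduces coupling before cytochrome c escapes.

7. For knockouts, restore the protein and measure both quantities again to test specificity. Recovery may be incomplete, and low coupling alone establishes no mechanism, including a fusion defect.

This guidance rests on cultured cells, and laboratories disagree. Test it in your system by confirming that untreated wild-type coupling is about 90% or more.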